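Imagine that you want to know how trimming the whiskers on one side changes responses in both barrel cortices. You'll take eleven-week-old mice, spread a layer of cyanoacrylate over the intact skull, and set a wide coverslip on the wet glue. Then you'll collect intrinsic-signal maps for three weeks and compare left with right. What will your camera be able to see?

It will see cortex interrupted by permanent blind patches. One wet layer of Metabond-like cement does that too. The UV-cured adhesive NOA61 leaves fewer patches and shows more surface vessels. Why? Perhaps curing on demand gives you time to fix defects, but that's unsettled, and thin coats of ordinary glue might serve equally well. Labs don't all get the same result, so compare a few windows made each way on surplus cadavers. But make NOA61 your starting choice, and chase out every bubble under the microscope before you switch on the lamp.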